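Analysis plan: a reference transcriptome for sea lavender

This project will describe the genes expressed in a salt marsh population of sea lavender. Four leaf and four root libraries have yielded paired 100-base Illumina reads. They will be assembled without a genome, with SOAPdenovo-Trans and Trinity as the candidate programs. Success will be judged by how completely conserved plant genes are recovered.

Each assembler will receive its own trimming after Rcorrector error correction. One shared light trim would slightly help Trinity while potentially halving BUSCO recovery for SOAPdenovo-Trans at k = 25. Trinity input will thus be trimmed lightly, while SOAPdenovo-Trans input will undergo Trimmomatic adapter removal followed by SLIDINGWINDOW:4:15 and MINLEN:30. Retaining only about three quarters of the reads is acceptable. SOAPdenovo-Trans will additionally run at k = 21 and with multiple k-mers, which can close or reverse any gap with Trinity. Rankings vary, so BUSCO completeness on these libraries will decide.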